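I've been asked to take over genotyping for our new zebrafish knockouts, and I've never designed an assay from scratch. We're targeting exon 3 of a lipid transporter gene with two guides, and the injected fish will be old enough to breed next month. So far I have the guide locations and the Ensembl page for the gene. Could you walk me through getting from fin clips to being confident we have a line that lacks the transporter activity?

Use PCR across both cut sites to find and follow a disruptive allele, then test function in the F2. Injected fish are mosaic, so their fin clips won't tell you what they transmit.

1. Check in Ensembl that exon 3 is in all major transcripts, and look for a paralog.
2. Design primers in Primer-BLAST 100 to 150 bp outside the cuts, and test them on wild types now.
3. Heat clips or embryos in 50 µL of 50 mM NaOH at 95 °C for 15 minutes, add 5 µL of 1 M Tris pH 8, and use 1 µL per PCR.
4. Outcross 10 to 20 injected fish and screen about 24 embryos each on 2 to 3% agarose. Sequencing catches small indels that gels miss.
5. Raise offspring from positive founders, clip at two to three months and sequence. Keep two independent frameshift alleles.
6. Incross carriers, using an internal primer to confirm deletion homozygotes.
7. Check mutant cDNA for exon skipping that restores the frame, and protein if an antibody exists.
8. Compare transport in mutants and wild-type siblings, blind to genotype, using a labeled substrate or lipid measurements.

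The same defect in both alleles, ideally with rescue, is convincing. If mutants seem normal, test offspring of homozygous mothers and consider paralog compensation.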